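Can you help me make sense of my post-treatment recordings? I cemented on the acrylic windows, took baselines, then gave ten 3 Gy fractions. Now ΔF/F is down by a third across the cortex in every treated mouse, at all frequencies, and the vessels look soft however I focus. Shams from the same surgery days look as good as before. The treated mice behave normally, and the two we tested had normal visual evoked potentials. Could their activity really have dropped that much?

Probably not. My best bet is that irradiation has clouded the windows. Reduced activity wouldn't blur vessels, whereas scattering blurs them and mixes active signals with background, lowering ΔF/F at all frequencies. The normal evoked potentials support this, though two mice can't exclude a neural change, and this dose can also reduce cortical activity.

Bulk acrylic tolerates far higher doses, but a window cemented to the skull can lose clarity over a course like yours. The mechanism and dose threshold are uncertain. Because the damage comes with treatment, neither baselines nor shams control for it. Other possibilities are a tissue reaction under the window, or damage from something only the treated mice encountered, such as alcohol wipes, bolus gel or a holder rubbing.

Start by examining treated and sham windows under a stereoscope with oblique light. Haze in the acrylic or cement, surface film, scratches or fine cracks implicate the window, so clean it with water and polish or replace it if needed. A clear window over milky tissue or fine new vessels points to a tissue reaction. Ask your vet to check for infection, and image weekly, because exudate may clear while fibrosis usually stays. You can also put a spare cemented window through the same dose and handling, though it may stay clear off the animal.

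Then compare raw fluorescence and vessel sharpness with baseline at matched settings, after subtracting the camera's dark offset. Simple dimming cancels out of ΔF/F, but 50% extra background would produce exactly your drop. If the blurriest mice lost the most signal, that also favors optics. To settle it, record electrophysiologically in a few mice, then examine dural thickness, GFAP and Iba1, since inflammation and altered activity can coexist.

For this cohort, don't report the amplitude loss as reduced activity or simply rescale it. Response timing and map positions are safer, though blur inflates local correlations. Next time, irradiate first and implant once scalp and weight permit, perhaps one to two weeks later. Replace the baselines with age-matched shams implanted on the same days. If you need baselines, first check that irradiated windows, even glass ones, stay as clear as sham windows throughout follow-up, using a few GFP mice as an activity-independent control.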